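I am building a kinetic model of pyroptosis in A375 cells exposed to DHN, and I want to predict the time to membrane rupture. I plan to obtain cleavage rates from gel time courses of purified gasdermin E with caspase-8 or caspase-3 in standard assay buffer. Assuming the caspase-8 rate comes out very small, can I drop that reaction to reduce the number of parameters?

DHN acidifies these cells, while your rates would come from neutral buffer. That matters because caspase-8 is markedly better at cutting gasdermin E at pH 6.5 than under standard conditions. You would risk removing the wrong branch, since pyroptosis in DHN-treated A375 cells depends on caspase-8 rather than caspase-3.

Collect time courses for each enzyme at pH 6.5, 7.0 and 7.4 in a common MES/HEPES buffer. Begin with 100 nM enzyme and 2 µM substrate, include enzyme-free blanks, and sample at 0, 30 and 120 minutes, adding points as the fits require. Then measure intracellular pH during treatment and use the rates that correspond to it.

Give caspase-8 activation its own term. Faster cleavage in acid likely contributes in cells, but acidity also promotes activation upstream, which could count for more. To constrain the two branches, deplete each caspase separately. They cut the same site, so fragment size cannot apportion their work.

Keep the caspase-8 reaction in the model, with a rate that depends on pH.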